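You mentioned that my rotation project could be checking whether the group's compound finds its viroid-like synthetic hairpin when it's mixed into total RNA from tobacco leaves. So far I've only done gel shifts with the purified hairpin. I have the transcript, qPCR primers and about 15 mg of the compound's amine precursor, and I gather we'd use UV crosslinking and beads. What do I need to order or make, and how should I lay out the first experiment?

Make a diazirine alkyne photoprobe, crosslink it to the hairpin spiked into leaf RNA, click on biotin, and measure streptavidin capture by qPCR.

Order a minimalist diazirine alkyne carboxylic acid, HATU, DIPEA, biotin azide, copper sulfate, THPTA, sodium ascorbate, magnetic streptavidin beads and RNA cleanup columns that retain your hairpin's size. You'll also need a 365 nm lamp, reverse transcription reagents and primers for tobacco EF1α and 18S rRNA. Couple 3 to 5 mg of precursor to the acid, purify by HPLC and confirm by LC-MS, keeping it out of bright light. Couple the same acid to propylamine for a control probe. Check by gel shift that the real probe still binds before going further.

Run five conditions in triplicate: probe, control probe, DMSO, probe without UV, and probe with a 20-fold excess of parent compound added first, solubility permitting. Use 5 µg of DNase-treated leaf RNA and about 1 ng of separately refolded hairpin in 50 µL of your gel shift buffer, with DMSO matched throughout. Add probe near its Kd, incubate for 30 minutes, and irradiate in open tubes on ice for 10 minutes.

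Clean up the RNA, then click for 30 minutes at room temperature with 100 µM biotin azide, 0.5 mM copper, 2.5 mM THPTA and 5 mM fresh ascorbate. Add EDTA and clean up again, because free biotin blocks the beads. These steps lose some RNA, but skipping them by building a tag such as desthiobiotin into the probe can raise background, probably because the tag or its linker sticks to unrelated RNA and gets crosslinked there. Save 10% as input, capture the rest on 25 µL of beads, and wash with 1 M salt, then 4 M urea, then low salt buffer. You can reverse transcribe directly on the beads.

Compare percent input across conditions. Success means the hairpin is enriched severalfold over the controls and tobacco transcripts, and the parent reduces hairpin recovery while leaving the tobacco transcripts unchanged. I'd pilot with pure hairpin and a fluorescent azide on a denaturing gel, which confirms crosslinking in a day. If labelling is poor, try a different linker length with your remaining precursor.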